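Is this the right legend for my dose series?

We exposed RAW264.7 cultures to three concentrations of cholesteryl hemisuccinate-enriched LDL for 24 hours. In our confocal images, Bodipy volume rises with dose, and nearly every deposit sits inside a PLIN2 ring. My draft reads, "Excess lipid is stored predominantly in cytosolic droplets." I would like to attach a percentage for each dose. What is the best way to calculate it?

Test those PLIN2-ringed deposits for a LAMP-2 membrane before keeping that sentence. This treatment can produce persuasive PLIN2 rings around lipid otherwise placed in endolysosomes, so your legend may name the wrong organelle for most of the signal.

Repeat the series with all three stains together, adding native LDL as a baseline and acetylated LDL as a droplet reference. Keep serum in and track viability, since the hemiester is toxic. On individual confocal planes, take profiles across the deposits. Bodipy bracketed by LAMP-2 peaks means an endolysosome, with or without PLIN2. Your threshold should leave reference droplets negative.

For each cell, the percentage is 100 times the volume of PLIN2-positive deposits without LAMP-2 rings, divided by total Bodipy volume. Show double-positive and unresolved deposits separately.

The effect is mainly known at high doses and findings differ among labs, so verify it at each concentration, ideally with electron microscopy too. Meanwhile, write "ADRP-decorated neutral lipid structures" (ADRP is PLIN2), and say that the compartment is unassigned but probably endolysosomal.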